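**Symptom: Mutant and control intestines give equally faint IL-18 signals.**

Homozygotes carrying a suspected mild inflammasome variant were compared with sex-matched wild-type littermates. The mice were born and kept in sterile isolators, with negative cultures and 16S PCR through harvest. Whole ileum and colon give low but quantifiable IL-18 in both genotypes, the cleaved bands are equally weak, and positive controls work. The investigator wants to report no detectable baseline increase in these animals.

**Action:** Report the comparison as planned. A negative result is suspect when mice carry commensals, which induce enough intestinal IL-18 to hide a mild mutation. These animals were verified free of microbes, so that background is absent and the low readings are expected. Give the normalized mutant-minus-wild-type difference and its confidence interval for each segment, and show the blots. State the housing and limit the conclusion to it, since the experiment does not address effects that require microbial ligands.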